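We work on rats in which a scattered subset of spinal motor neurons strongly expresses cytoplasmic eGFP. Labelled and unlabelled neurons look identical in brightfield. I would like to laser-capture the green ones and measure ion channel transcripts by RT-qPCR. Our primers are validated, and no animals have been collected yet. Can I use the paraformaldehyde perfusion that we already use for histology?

Try unfixed, sucrose-preserved cord first. Paraformaldehyde compromises RNA recovery and integrity, while freezing untreated tissue tends to leave little fluorescence.

Flush one rat with PBS and then 20% sucrose in PBS, scaling up from the 20 ml of each used for mice. Leave the cord in refrigerated 30% sucrose in PBS overnight, then freeze it in isopentane at −40 °C.

This approach comes from mouse brain, so rat cord needs its own test. Look for identifiable neurons after ethanol, xylene and full drying, and aim for an RNA integrity number above 8. Reserve fixation or rapid immunolabelling for a failed test.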